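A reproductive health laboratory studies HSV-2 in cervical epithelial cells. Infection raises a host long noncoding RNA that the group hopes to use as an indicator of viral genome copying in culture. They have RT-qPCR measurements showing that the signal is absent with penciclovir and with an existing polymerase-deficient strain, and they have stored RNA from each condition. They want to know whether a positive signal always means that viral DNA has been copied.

Viral RNA abundance reflects both the number of templates and the output of each. Roughly, R = G × E, where G is genome number and E is accumulated RNA per genome.

Drugs and polymerase deletion both restrict G, and so lower R. A signal that needs replication and one that needs high R can therefore vanish together. Separating them requires high E while G stays at input. ICP4-deficient HSV-1 achieves this by overproducing immediate-early RNA, but an HSV-2 counterpart must be checked.

Measuring R requires a fixed reference. Library size depends on host RNA, which strains shut off unequally. With a constant spike-in, sequencing depth cancels in the ratio:

Relative R = 1,000,000 × viral reads / spike-in reads

The procedure follows from these relations.

1. Compare mock, wild type, and the polymerase blocks with an existing ICP4 mutant. Where available, add a strain without immediate-early expression to isolate entry, plus ICP0, ICP22, and ICP27 single mutants.

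2. Determine genome amplification, viral gene classes, and the host signal throughout.

3. Spike equal total RNA from every condition before ribosomal depletion, establish that rRNA is constant, and compute R.

4. Tabulate the processes completed. One inducer with G at input shows that the signal can occur without replication. Verify it by genome qPCR and an independent host RNA assay. If there is none, dependence is plausible but stays confounded until a nonreplicating condition reaches an inducer's R.

5. Because R sums many transcripts, identify those higher in all inducers than in the polymerase-deficient infection. Test available deletions against their parents, since stop codons leave RNA behind. If none matters and the signal follows R, provisionally favor amount.

That last inference is only a correlation and supplies no threshold. It excludes neither redundant products nor a mutant-specific pathway, and replication may still strengthen the normal signal.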